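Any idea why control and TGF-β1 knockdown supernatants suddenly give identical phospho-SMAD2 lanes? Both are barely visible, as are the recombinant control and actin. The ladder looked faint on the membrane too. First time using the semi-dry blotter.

It's most likely a poor transfer. A faint ladder and faint actin point to the new blotter setup, so this blot can't tell you anything about the knockdown.

Stain the membrane with Ponceau and the gel with Coomassie, if you kept it. Plenty of protein left in the gel means incomplete transfer, usually from poor contact, dry papers or too short a run. If both are nearly empty, suspect protein passing through or failing to bind, especially if PVDF wasn't activated.

Rerun the same lysates. Wet PVDF in methanol (skip this for nitrocellulose), then soak the membrane and papers in transfer buffer. From the anode, stack paper, membrane, gel and paper, and roll out the bubbles. For a conventional blotter, equilibrate the gel for 10 minutes and start around 15 V for 30 to 45 minutes, checking the manual. Rapid systems need their own buffer and programme.

Check with Ponceau before blocking, and if it's still weak, go back to your previous transfer method.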